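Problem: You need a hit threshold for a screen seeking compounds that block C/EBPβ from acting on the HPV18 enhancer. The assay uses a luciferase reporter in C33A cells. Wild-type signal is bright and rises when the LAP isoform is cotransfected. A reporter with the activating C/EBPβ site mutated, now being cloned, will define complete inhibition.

Solution: Confirm that you have an assay window first. In C33A, expect the mutant to read almost like wild type, although it falls about fourfold in HeLa. C33A's shortage of the SWI/SNF ATPases BRM and BRG1 may be responsible. The LAP response could be indirect, so it does not validate the site.

Evidence is limited and laboratories disagree, so run both reporters in both lines, alongside a known activating-site mutant. Screen in cells where the constructs clearly separate, and set your threshold from that measured gap.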